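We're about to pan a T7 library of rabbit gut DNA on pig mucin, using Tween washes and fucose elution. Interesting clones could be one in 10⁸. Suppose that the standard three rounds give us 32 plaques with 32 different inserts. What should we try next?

Best answer: That would be a negative scored on a stock timetable, and such timetables confuse slow responders with non-responders. Aged rat brain slices, for instance, seem poor at weakening their synapses a few hours after cutting, then largely catch up. Your binders may likewise still be rising, and changing the library would discard their progress.

Net enrichment in this kind of panning can be only about 15-fold per round, even with multivalent phage and sugar elution. One in 10⁸ becomes just one in 30,000 after three rounds, and reaching 10% takes at least six. Amplify the third eluate and continue to round eight, saving each pool. From round six, check plaques by PCR for repeated insert sizes and sequence those.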